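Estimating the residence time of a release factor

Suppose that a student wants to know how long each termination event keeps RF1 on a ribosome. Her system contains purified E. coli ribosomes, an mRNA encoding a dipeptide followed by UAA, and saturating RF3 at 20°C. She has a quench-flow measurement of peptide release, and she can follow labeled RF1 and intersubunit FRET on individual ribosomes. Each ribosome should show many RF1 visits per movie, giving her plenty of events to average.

Only the first visit to a ribosome carrying peptidyl-tRNA represents the event she wants. Under these conditions, about 30 s passes between that binding and subunit rotation. Subsequent visits are rebindings, which lead to rotation in a fraction of a second, so an average over all visits badly understates residence.

Adding the quench-flow time to the rebinding time does not repair the estimate. Release contributes about 0.5 s and leaves nearly the whole delay unaccounted for.

The calculation should instead be:

Residence time = mean time from first RF1 binding to rotation + mean time from rotation to RF1 departure

To obtain the first term, immobilize complexes that still hold their peptide, begin recording before delivering the factors, and score one interval per ribosome. The second term may be taken from rebindings, which are suitable for measuring departure after RF3-driven rotation.

The sample temperature must be held steady, since the extra delay falls to about a second at 30°C. The student should therefore measure first visits at 20°C and expect a residence time of around half a minute.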